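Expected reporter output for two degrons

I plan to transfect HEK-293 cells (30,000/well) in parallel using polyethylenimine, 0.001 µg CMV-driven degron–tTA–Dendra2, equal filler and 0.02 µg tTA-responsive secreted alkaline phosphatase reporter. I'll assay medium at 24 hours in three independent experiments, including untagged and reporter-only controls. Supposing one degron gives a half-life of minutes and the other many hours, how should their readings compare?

I start from the fact that both constructs should make tTA at similar rates, so its abundance will depend mainly on removal. Taking ten minutes and ten hours as illustrative half-lives, I get a sixtyfold difference at steady state. The gap over this experiment will be smaller, because the stable protein is still accumulating.

Could DNA delivery differ enough to confuse that? Separate wells receive separate complexes, and the untagged control cannot correct for a poor preparation of one degron plasmid. But the plasmids are nearly identical, with the same filler, reporter and total DNA. I would expect delivery differences of roughly tens of percent, whereas erasing this contrast would take a consistent bias of around tenfold or more.

I also wonder whether both constructs could saturate the responsive promoter, hiding their difference. With only 1 ng of tTA plasmid against 20 ng of reporter, that seems unlikely for a protein destroyed within minutes. The stable version may approach saturation, which would narrow the gap while preserving its direction.

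I therefore expect the degron with a half-life of minutes to give clearly lower alkaline phosphatase activity, roughly severalfold to tens of times lower, and possibly close to reporter-only background. The one lasting many hours should read much nearer the untagged control. I would subtract reporter-only activity and express both relative to untagged tTA, without treating their ratio as the ratio of half-lives, since the medium accumulates reporter over the whole expression period.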